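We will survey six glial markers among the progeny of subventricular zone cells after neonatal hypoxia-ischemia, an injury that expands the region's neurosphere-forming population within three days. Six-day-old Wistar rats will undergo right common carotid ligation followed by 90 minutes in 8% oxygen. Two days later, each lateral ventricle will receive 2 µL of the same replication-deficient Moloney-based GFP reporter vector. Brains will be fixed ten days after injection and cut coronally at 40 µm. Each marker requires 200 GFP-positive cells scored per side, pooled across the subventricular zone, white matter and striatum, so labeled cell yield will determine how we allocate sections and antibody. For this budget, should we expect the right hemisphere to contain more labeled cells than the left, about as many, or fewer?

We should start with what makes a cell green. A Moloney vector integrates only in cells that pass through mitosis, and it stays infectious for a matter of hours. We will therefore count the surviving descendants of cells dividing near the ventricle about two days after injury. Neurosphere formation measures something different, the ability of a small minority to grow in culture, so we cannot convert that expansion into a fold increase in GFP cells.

What will be left beside the right ventricle during those few hours? That is the ligated side, and an insult that provokes regeneration also kills cells. If dividing progenitors are among the casualties, we could be injecting before their numbers recover. Later recovery from uninfected cells would add nothing green, and pooling three regions would not restore descendants of founders that were never labeled.

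We cannot tell by thought alone whether loss or replacement is ahead on day two. The experimental data for this model, though sparse, indicate that injection at that time gives fewer labeled cells in the injured hemisphere, both soon afterward and weeks later. Depletion of the infectable progenitors is the suspected explanation, with poorer survival of labeled cells not excluded.

We should expect fewer on the right and treat it as the limiting side for sections and antibody. The size of the shortfall needs measuring in our own animals, so we should count GFP cells in matched sections from the first few brains fixed at ten days, before assigning the rest to markers. The left count divided by the right tells us how many times as much right-sided tissue we need to reach 200 cells for each marker.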